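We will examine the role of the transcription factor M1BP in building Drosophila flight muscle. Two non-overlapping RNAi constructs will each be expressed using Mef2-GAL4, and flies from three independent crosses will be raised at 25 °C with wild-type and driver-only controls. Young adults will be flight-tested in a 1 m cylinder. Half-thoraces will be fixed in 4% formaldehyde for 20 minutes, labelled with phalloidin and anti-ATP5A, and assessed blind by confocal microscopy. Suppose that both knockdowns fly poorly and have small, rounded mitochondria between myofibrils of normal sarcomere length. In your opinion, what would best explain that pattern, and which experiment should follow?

Agreement between two non-overlapping hairpins makes off-target effects unlikely, and normal sarcomere length argues against gross failure of myofibril assembly. Before interpreting the mitochondria, though, I would consider what else the driver, label and handling could do.

Mef2-GAL4 is active in some neurons, and any fat body activity could affect muscle indirectly. To explain your result, however, knockdown there would have to remodel muscle mitochondria while strong, sustained knockdown within the muscle did little. That is much less likely than a local effect, although neurons could contribute to poor flight.

Anti-ATP5A reports a respiratory protein whose abundance could depend on M1BP. Weak or patchy staining can make a continuous mitochondrion look like several small ones, particularly where antibody penetrates dense muscle poorly. This could exaggerate the size change, but it would less readily produce cleanly bounded, rounded organelles alongside a flight defect. An independent marker will settle it.

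Anaesthesia, bisection and delayed fixation can also round mitochondria through hypoxia or damage, while permeabilising detergent extracts membrane lipids. However, twenty minutes in 4% formaldehyde is reasonable for exposed half-thoraces, detergent and phalloidin applied afterwards should barely alter shape, and your controls share these steps. Elongated control mitochondria at the same depth would largely dismiss this concern.

My reading is that flight muscle needs M1BP for mitochondrial growth and function, probably through transcription of nuclear-encoded mitochondrial genes, and that inadequate energy supply impairs flight. Rounding alone does not establish a direct effect on fusion or fission. I would next express both hairpins with the flight-muscle driver Act88F-GAL4, verify knockdown, and repeat the flight tests and imaging with an outer-membrane fluorescent marker. I expect the defect to persist, perhaps more mildly because this driver starts later. Pupal flight-muscle RNA sequencing, compared with M1BP promoter binding and adult respirometry, would then test the mechanism.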